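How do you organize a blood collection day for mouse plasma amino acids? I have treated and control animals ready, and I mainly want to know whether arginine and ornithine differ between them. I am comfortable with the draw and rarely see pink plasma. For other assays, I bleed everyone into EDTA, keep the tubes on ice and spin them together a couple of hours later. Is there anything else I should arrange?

Best answer: Cold mouse blood can still convert arginine to ornithine, with arginase the likely culprit. Your two-hour wait could leave less than 20 µM arginine and more than 150 µM ornithine, swamping a treatment effect. Clear plasma doesn't rule this out.

Arrange a centrifuge within reach and space out the animals. Spin each tube right away, transfer and quick-freeze the plasma, and store it at −80°C. This warning rests on early observations, and not every tube need be affected. You can check your own setup by splitting several draws per group between immediate and delayed spins.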